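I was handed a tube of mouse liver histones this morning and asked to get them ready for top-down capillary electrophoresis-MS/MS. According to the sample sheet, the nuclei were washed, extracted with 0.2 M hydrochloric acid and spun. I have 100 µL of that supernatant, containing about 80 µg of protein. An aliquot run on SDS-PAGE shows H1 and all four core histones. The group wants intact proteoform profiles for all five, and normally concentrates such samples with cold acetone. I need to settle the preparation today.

My first concern is what the acetone will meet in the tube. When histones have been eluted from a gel into basic SDS buffer, acetone precipitation can leave H1 undetectable and create satellite peaks spaced by +98 Da. The likely explanation is that base makes acetone condense into products that react with protein. For that kind of sample, I would precipitate with about 25% trichloroacetic acid and keep acetone for washing the acidic pellet.

My histones, however, are in 0.2 M hydrochloric acid. Only an aliquot went onto the gel, and the material I am preparing has never been in elution buffer. There is no base to promote that reaction and no SDS to remove. Acetone is an established way to collect histones from acid extracts, so I will follow the group's routine.

1. I will save 5 µL as an input reference and move the rest to an acetone-compatible tube.
2. I will add eight volumes of acetone chilled to −20 °C, which is 760 µL for the remaining 95 µL, then mix and leave it at −20 °C overnight in a spark-free freezer.
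3. Tomorrow I will spin at 16,000 × g for 10 minutes at 4 °C, with the hinge facing outward so that I can locate a faint pellet.
4. After removing the liquid, I will wash twice with 500 µL of cold acetone, spinning for 5 minutes each time.
5. I will air-dry for about 20 minutes, dissolve the pellet in 100 µL of LC-MS water and dry it in the vacuum concentrator.
6. With the acetone gone, I will dissolve the protein in our usual electrophoresis sample buffer.

Before handing it back, I will run equal fractions of the input and final sample on a gel, as I would after any precipitation, to see that all five bands came through.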